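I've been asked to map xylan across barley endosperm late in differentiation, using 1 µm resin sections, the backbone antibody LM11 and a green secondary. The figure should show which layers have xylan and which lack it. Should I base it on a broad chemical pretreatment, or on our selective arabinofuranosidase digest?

I'd be judging absence through one binding site, in surroundings that differ from place to place. Wherever that site is covered, the target drops out of the picture. One antibody to the protein METTL3 stains nuclei but largely misses the cytoplasmic pool, possibly because partners or folding hide its site there.

My digest removes only arabinose, so walls covered by anything else could pass for xylan-free. In differentiated oat, three or four layers beneath the aleurone stay nearly blank after that enzyme yet label strongly after alkali, probably through loss of acetyl groups. For barley that's a suspicion, which adjacent enzyme-only and buffer-only sections should test.

I'll take the chemical route: 2 M urea for 30 minutes, a PBS wash, then a pilot of 0.1 M NaOH for 30–60 minutes, washing to neutrality before labeling.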